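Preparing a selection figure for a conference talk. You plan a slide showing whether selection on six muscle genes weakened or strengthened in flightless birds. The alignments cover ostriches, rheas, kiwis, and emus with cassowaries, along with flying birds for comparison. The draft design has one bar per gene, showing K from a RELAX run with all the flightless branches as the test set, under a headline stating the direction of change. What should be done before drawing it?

1. Write down the subclades before looking at any output. Use ostriches, rheas, kiwis, and emus plus cassowaries. Choosing them first prevents an attractive result from dictating the groups.

2. Fix one reference set of flying birds. Estimates can only be compared on the slide if they share a baseline.

3. Run the planned pooled test for each gene. A K below 1 means weaker selection and a K above 1 means stronger selection. Every flightless branch receives that same value, so a bar pointing towards intensification can include birds in which the gene is significantly relaxed.

4. Rerun each gene with one subclade at a time as the test set. This matters most, because it exposes relaxation that the single bar would hide. Reuse the alignment, and keep the other three flightless groups out of the reference so that they cannot shift the baseline.

5. Correct for the 24 subclade tests, for example with Holm's procedure. Four groups and six genes give plenty of opportunities for a chance result.

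6. Compare each subclade's K with the pooled value, looking for a significant shift on the other side of 1. Whatever biology might lie behind such a difference, one bar cannot represent both directions. Check all six genes, including those intact in every bird.

7. Map any inactivating mutations beside the estimates. Pseudogenes within an apparently intensified group call for a close look. The two kinds of evidence need separate symbols, since a loss in one species may leave no significant signal and a working gene may be relaxed.

8. Draw the figure with a line at K = 1, so that direction is easy to see. Keep one pooled bar for each gene whose subclades agree. For any gene with significant opposing shifts, draw the subclades individually and remove "in flightless birds" from its headline claim.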